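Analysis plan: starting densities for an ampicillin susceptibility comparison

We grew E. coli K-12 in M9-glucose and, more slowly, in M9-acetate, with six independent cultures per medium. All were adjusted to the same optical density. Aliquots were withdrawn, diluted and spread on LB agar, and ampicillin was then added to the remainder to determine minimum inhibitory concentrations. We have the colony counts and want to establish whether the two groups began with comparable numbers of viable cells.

The plated aliquots were withdrawn before ampicillin was added, so none of the counted cells had drug-damaged walls. Ordinary colony counting is appropriate.

Transfer from minimal medium to rich agar becomes a concern after β-lactam exposure. Injured cells that could recover in their own liquid medium may then fail to form colonies, especially if they were growing quickly. Such samples call for a most probable number count in that medium. Untreated K-12 cells have no such injury and form colonies readily on LB after growth on either carbon source.

We will use plates bearing about 30 to 300 colonies and calculate CFU per mL as colonies divided by the product of plated volume in mL and dilution, expressed as a fraction. Technical replicates will be averaged to give one value per culture. We will compare log₁₀ densities between media, calculate a Welch 95% confidence interval for the difference, and convert it back to a fold difference. That ratio and its interval will show how closely the inocula were matched.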